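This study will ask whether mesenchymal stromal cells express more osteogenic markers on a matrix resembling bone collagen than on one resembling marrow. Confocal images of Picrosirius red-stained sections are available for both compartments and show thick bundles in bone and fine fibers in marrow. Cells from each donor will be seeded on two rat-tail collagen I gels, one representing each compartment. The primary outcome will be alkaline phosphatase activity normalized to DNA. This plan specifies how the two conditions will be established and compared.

The outcome is interpretable only if the bone-like gel actually contains bundles. We will therefore form it at 37 °C with 8 kDa polyethylene glycol (PEG) at 100% fractional volume occupancy (FVO), where crowding lengthens and thickens fibers. We will not rely on 4 °C gelation, because its smaller effect could leave the conditions too similar and produce a misleading null result. Larger PEG would also narrow the contrast, possibly by raising viscosity.

**Targets.** Ridge detection will provide width and length distributions for each tissue compartment.

**Formulation.** Final PEG content in mg/mL will be calculated as FVO × M / (2.52 × R³). Taking FVO as 1, M as 8000 g/mol and the hydrodynamic radius R as 2.5 nm gives about 200. Because R is uncertain, a pilot will cover 150, 200 and 250 mg/mL.

**Casting.** A twofold PEG stock in PBS will be mixed equally with 2.25 mg/mL collagen at pH 7.5, leaving about 1.1 mg/mL collagen. Gels will set for one hour at 37 °C and receive two PBS washes before seeding. Marrow-like gels will contain the same collagen concentration without PEG. An additional control will use 400 Da PEG at matched osmotic pressure, which crowds little.

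**Acceptance.** As the approach has been characterized in just one laboratory, each batch will undergo confocal reflectance imaging and the ridge detection used for tissue. Fibers crossing the image border and widths near the resolution limit will be flagged. Oversized fibers will prompt reformulation with higher molecular weight PEG at unchanged FVO.

**Comparison.** Enzyme activity will be compared within donors and reported with confidence intervals, alongside stiffness from atomic force microscopy. We anticipate roughly fivefold stiffer gels with bundling, so any difference will be ascribed to architecture and mechanics jointly. We will not assume that the gels reproduce the density or alignment of bone.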